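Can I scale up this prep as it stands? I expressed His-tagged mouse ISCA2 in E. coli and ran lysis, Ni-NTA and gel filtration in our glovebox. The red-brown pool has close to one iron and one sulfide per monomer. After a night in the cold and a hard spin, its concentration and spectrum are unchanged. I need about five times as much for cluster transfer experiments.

Yes, scale it up in the glovebox.

The atmosphere needs rethinking when anaerobic handling costs you soluble protein. That can happen with His-tagged mouse ISCA1, which may precipitate in the box yet stay dissolved in air with a nearly full, transferable [2Fe–2S] cluster. With an untested carrier, you would purify half a pellet each way and compare spectra, since oxygen can alter a cluster without removing it. Matching spectra would let you choose by recovery of loaded protein, and differing spectra would favor the box.

You have ISCA2, however, which purifies well anaerobically, and your spin shows that it is staying in solution. One iron and one sulfide per monomer is also what you expect for one [2Fe–2S] per dimer. An aerobic trial has nothing to rescue here.

Keep your buffers, increase the culture and resin in proportion, and run the transfers anaerobically, including DTT for any [4Fe–4S] acceptor. Labs have had mixed results with these carriers, so repeat the spin, spectrum and iron and sulfide assays on the large batch.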